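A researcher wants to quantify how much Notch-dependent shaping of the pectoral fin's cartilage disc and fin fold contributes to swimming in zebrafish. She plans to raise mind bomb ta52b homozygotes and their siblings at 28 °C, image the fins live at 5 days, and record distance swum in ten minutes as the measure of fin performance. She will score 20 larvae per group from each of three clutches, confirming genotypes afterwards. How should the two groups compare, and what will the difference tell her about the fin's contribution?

I'll begin with the tool meant to alter the fin, the mutation itself, and ask what else it does. Mind bomb is the ubiquitin ligase that Notch ligands need in order to signal throughout the embryo, and ta52b is a severe allele. Homozygotes make excess early neurons at the expense of later neurons and glia, and have disordered hindbrain and spinal circuits, abnormal ears and lateral lines, and defective somites and vessels. By five days I would expect curved, oedematous larvae, generally without inflated swim bladders, with some dying or already dead. Any of several of these defects could cripple swimming even with perfect fins.

Then I ask what distance swum responds to. At this age, propulsion comes mainly from the trunk and tail. The pectoral fins beat during slow swimming, but larvae can cover ground quite well without them. So the fin effect she wants is probably small, while the effect of everything else could remove nearly all movement.

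The handling could add something, too. Live imaging usually involves tricaine and mounting, and sick larvae may recover more slowly than their siblings. Recording swimming first would remove that problem, but it is minor beside the mutant's condition. Genotyping afterwards confirms which larvae are homozygous without separating any of these causes.

I expect the homozygotes to swim far less than their siblings, many hardly at all, and that difference will not quantify the fin's contribution. Even a correlation between fin shape and distance could simply reflect overall severity. She can use the images to describe the fin phenotype, allowing for general poor health. To test function, she needs Notch disruption restricted to the fin, in larvae with normal trunks, swim bladders and tail beats, and high-speed measurements of fin strokes and manoeuvring. Comparing fin-ablated and sham-treated wild types would first show whether distance swum is sensitive to the fins at all.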